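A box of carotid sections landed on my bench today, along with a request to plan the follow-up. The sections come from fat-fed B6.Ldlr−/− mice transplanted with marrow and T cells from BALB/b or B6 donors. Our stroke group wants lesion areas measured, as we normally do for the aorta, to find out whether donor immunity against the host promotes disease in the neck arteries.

Ordinarily I would compare the two donors, but that changes the macrophages' inherited susceptibility too. BALB/b resistance can apparently win out, producing less plaque than B6 grafts even when BALB/b T cells worsen it.

I will therefore request BALB/b marrow with and without T cells and take the difference in mean lesion area as my answer. A matching B6 pair will only test whether mismatch is required. Aortic findings differ among labs and may not extend to carotids, so I will check the donor effect between marrow-only groups.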